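Detergent lets antibodies into a fixed leaf cell, but it can also let the actin-organising complex ARP2/3 out. Ordinary fixatives probably anchor the complex too slowly or incompletely. It then looks scarce under the microscope, even where the actin filaments stain well.

Likewise, RNA–DNA hybrids at newly activated yeast genes can go undetected in purified DNA, probably because they fall apart during extraction. Stable hybrids at a control gene still give a signal. In each case, preparation appears to remove a precarious component while a durable one vouches for the sample.

**Worked case**

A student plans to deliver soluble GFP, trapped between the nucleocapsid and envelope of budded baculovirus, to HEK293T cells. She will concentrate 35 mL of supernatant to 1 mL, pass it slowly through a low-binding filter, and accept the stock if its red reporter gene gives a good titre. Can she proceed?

Free GFP is as unanchored as the leaf complex, and filtration is the treatment it must survive. Titre, like the control gene, reports only on the durable component. She could approve a depleted stock and conclude that GFP packages badly.

The plan needs changing. Filtering the concentrate can sharply reduce protein delivery with little loss of titre, probably by shearing the envelope. Neither slow flow nor a low-binding membrane can be assumed to help. Whereas the leaf and yeast methods are rescued by crosslinking, this one needs reordering. She should filter the clarified, dilute supernatant through 0.45 µm PVDF, pellet in sterile tubes at 80,000 × g for 90 minutes, and resuspend aseptically without refiltering. Her acceptance test should be GFP in cells at 4–8 hours.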